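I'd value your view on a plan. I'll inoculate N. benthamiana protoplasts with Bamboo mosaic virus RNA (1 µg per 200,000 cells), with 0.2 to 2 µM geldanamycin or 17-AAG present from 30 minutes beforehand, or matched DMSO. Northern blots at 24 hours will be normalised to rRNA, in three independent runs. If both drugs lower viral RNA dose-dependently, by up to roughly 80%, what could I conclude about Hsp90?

Let's follow the viral RNA from the tube to the band. We add the same amount to each batch, and only a fraction enters the cells. The rest is washed away, degraded or left stuck to their surfaces. Could leftover inoculum mislead us at 24 hours? In a productive infection, progeny should dominate by then, and a constant residue would make the inhibition look smaller. The drugs are present during delivery, but there is little reason to expect a half-hour pretreatment to cut artificial RNA uptake fivefold.

Once inside, the RNA is translated into replicase, copied into minus strands, and copied again into genomic and subgenomic RNAs. These are then translated, packaged or degraded. Total RNA extraction recovers both free and packaged RNA, so a shift between those pools won't hide it. Our band therefore reports synthesis minus decay, and Hsp90 could contribute at several points along that route.

Next we harvest the cells and divide by rRNA. Could we just be poisoning them? Cells that burst lose both viral RNA and rRNA, so normalisation largely handles that. Intact but sick cells could keep their ribosomes while making less virus, though explaining an 80% fall would take severe impairment. That is unlikely at 0.2 to 2 µM, a modest range for plant cells, and viability staining with a host mRNA probe would check it. The two drugs are close relatives and could share off-target effects, but graded inhibition at these doses fits their known target best.

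So we could reasonably conclude that Hsp90 activity supports efficient Bamboo mosaic virus RNA accumulation in these protoplasts. Since there is no cell-to-cell movement here, the requirement lies within the single-cell infection cycle. The plan is sound for that claim, while leaving open which step is affected and whether Hsp90 acts on a viral component or through a host client.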